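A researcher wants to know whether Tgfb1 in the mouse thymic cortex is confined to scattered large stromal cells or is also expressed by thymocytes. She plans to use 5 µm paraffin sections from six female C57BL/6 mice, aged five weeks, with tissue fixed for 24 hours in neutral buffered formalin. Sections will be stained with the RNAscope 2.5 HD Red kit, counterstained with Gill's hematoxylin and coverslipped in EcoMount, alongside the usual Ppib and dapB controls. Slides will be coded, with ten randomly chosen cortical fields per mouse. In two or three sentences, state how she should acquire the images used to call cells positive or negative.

The two possibilities differ in whether thymocytes carry a weak signal. Large stromal cells filled with red deposit will be obvious by almost any method, but a thymocyte might contain only one or two dots. The images must therefore make a negative call trustworthy.

Poor RNA preservation could erase those dots, although 24 hours in buffered formalin suits this assay and Ppib will reveal a failure. Nonspecific deposit could create false positives, but dapB measures that background. Biased sampling is also well covered by coded slides and random fields from six mice, whose cortex should be abundant at five weeks. None of these calls for a change.

The difficulty that remains comes from the tissue itself. Cortical thymocytes are tightly packed and have very little cytoplasm, so hematoxylin turns the cortex into an almost continuous sheet of dark nuclei. In brightfield, a small red dot lying over dense chromatin can be missed, while the same dot in pale stromal cytoplasm stands out. This risks producing an apparently stromal pattern even if thymocytes express the gene. The more abundant Ppib signal could still look convincing, so that control would not necessarily expose the loss.

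The kit's Fast Red product is also fluorescent, allowing the same mounted slides to show small puncta as bright spots against a dark background. Hematoxylin may attenuate some light, but contrast is very likely to improve. Brightfield remains useful for identifying cells, especially because thin stromal processes run between thymocytes and make dots at cell borders ambiguous.

She should acquire each coded field in Fast Red fluorescence, using a Texas Red or Cy3 channel and a high numerical aperture 40× to 63× objective, as a short z-stack with a registered brightfield image for morphology. She should hold exposure and threshold constant, setting them against Ppib and dapB so that single dots are visible above autofluorescence. Cells should be called from the fluorescence images, with puncta on uncertain boundaries left unassigned.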